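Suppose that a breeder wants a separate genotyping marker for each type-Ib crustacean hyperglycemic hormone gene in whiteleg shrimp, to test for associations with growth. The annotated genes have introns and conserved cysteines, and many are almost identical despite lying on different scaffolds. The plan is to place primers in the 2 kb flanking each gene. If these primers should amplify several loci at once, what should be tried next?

Moving primers into the flanks assumes that the repetition ends near the gene. If the flanks are shared too, the gene may be a small part of something much longer. Every copy of that longer unit brings the same gene in the same surroundings, so shifting the primers a little farther achieves nothing.

Whiteleg shrimp has a known candidate, an integrated nimavirus of about 280 kb that can be present in around a dozen copies and carries a gene of this hormone type. The breeder could spend months redesigning primers inside a virus, while believing that the targets were separate members of the shrimp's own hormone family.

One virus-borne gene can look like many host paralogs, even with introns and conserved motifs. The next task is therefore to define the repeat. Collect genomic BLASTN matches to the shared region, build a consensus, and extend it both ways until the termini appear, aiming for support from three loci throughout. Search its predicted proteins for viral polymerase, capsid and envelope profiles. Map it back, and divide the nonoverlapping matched length by its own length. A copy number close to the number of indistinguishable genes is suggestive, but check each gene's position. List those inside the virus separately, and design the host hormone markers from the loci that remain.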